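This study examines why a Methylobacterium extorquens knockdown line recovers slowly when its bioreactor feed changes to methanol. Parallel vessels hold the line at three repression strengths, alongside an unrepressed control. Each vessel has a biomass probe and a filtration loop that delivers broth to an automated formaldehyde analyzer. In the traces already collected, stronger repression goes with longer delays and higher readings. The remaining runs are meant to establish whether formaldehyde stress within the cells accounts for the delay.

The primary outcomes will be internal formaldehyde and viable counts. Analyzer traces will be secondary because they describe only filtrate. Leaky cells can release severalfold more formaldehyde, in step with their lag, while remaining viable and normal inside.

Vessels will start near OD600 0.2, with identical lanthanide supply. At two-hour intervals, we will plate samples and immediately pellet 5 mL. Fully drained pellets will be bead-beaten in a recorded buffer volume. Cleared lysate will react with an equal volume of 34 mM alkaline Purpald for 20 minutes, followed by a fixed volume of 33 mM periodate and reading at 550 nm against fresh standards.

We will multiply lysate concentration by buffer volume, then divide by the product of cell number and mean cell volume. Carryover will be estimated as residual broth volume times broth concentration.

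Internal excess over the control that coincides with declining counts will support toxicity. Control-like pools and stable counts, with elevated external formaldehyde and formate, will favor carbon loss. Because these patterns have limited validation, we will report associations without fixed cutoffs.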